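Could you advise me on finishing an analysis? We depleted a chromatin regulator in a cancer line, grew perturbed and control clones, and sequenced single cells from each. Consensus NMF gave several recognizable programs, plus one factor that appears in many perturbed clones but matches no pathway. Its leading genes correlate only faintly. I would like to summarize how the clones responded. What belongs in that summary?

Data like these can arise when each cell derepresses a different subset of genes. NMF gathers the scattered expression into one factor, although its cells barely resemble each other. Dropping it could hide your commonest response, while naming a state would imply uniformity.

Among cells with nonzero usage, take the top 5% and calculate their median pairwise Pearson correlation over the factor's top 20 genes. For clones with at least 20 cells, measure dispersion as median distance to the centroid in 30 principal components, and find its Spearman correlation with median usage.

Then shuffle each gene independently across cells, refit at the same rank 30 times, and recompute both statistics, keeping the observed dispersions. Look for lower similarity and a stronger dispersion correlation than the shuffled factors give. Confirm this at matched depth and within perturbed clones, and seek independent support from single-cell ATAC peak entropy.

If everything agrees, report an axis of transcriptional variability, which may recur with different genes. If it tracks quality, call it technical. Otherwise leave it unresolved, since the precedent is narrow.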